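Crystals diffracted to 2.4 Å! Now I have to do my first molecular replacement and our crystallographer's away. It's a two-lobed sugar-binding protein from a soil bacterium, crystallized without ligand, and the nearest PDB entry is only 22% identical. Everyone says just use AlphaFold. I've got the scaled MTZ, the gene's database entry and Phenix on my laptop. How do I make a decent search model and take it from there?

Use AlphaFold, but search with the two lobes separately. These proteins hinge, and the prediction may be closed while your ligand-free crystal is open.

Predict the sequence you actually crystallized, using ColabFold or the AlphaFold Server. The database entry probably includes a signal peptide that your construct lacks. Run the result through Process Predicted Model in Phenix, which removes residues below pLDDT 70, converts confidence to B factors and splits domains. Check the split by eye and save each lobe separately. The chain usually crosses the hinge two or three times, so a lobe may contain several segments.

Run Xtriage on the MTZ to check for twinning and translational NCS and estimate the copies per asymmetric unit. Give Phaser the data, your sequence and both lobes as separate ensembles, each with an estimated RMSD of 1 Å. Request that many copies of each and test all space groups in your point group. A TFZ above 8, an LLG that rises with each lobe, and sensible packing usually mean it's solved.

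Next run AutoBuild, then alternate Coot and phenix.refine, keeping the same free reflections throughout. Expect R-free to finish around 0.23 to 0.28. Inspect the cleft, since these proteins often bring a sugar through purification.

If Phaser fails, try other copy numbers, trim more loops, or fix the better lobe and search for the other.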